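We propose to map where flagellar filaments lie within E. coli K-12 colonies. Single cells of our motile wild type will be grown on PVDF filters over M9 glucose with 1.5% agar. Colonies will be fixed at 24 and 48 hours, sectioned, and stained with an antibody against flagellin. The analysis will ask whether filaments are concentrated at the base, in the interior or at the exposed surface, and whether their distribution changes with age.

The choice of strain follows from what is being stained. Filter assays that quantify colony shape normally call for a ΔfliC parent, because a motile K-12 strain is known to form asymmetric colonies even over hard agar, while its flagellin deletion forms symmetric ones. That advice serves experiments in which flagella are incidental. Here they are the signal, and a ΔfliC colony would contain nothing to map. The wild type is the correct strain, whatever outline it takes.

1. We will seed filters from a diluted exponential M9 culture and confirm by microscopy that cells are separated, so that each colony has one founder and a known age.

2. We will incubate at 37 °C and photograph every colony before fixation. Merged or damaged colonies will be excluded, but uneven ones will be retained.

3. We will cut vertical sections at several recorded positions in each colony and add a DNA counterstain to define the region occupied by cells.

4. We will image all sections with the same settings. Sections processed without primary antibody will show the background from autofluorescence and the secondary antibody.

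5. We will trace the membrane and the exposed surface in each section, and assign each location its distance from both. The limits of the basal, interior and surface zones will be fixed before anyone views the flagellin channel. These coordinates follow the real boundary and work for any shape.

6. We will calculate background-corrected flagellin signal per unit area in each zone and inspect it at high magnification to confirm that it is filamentous.

7. We will combine sections into one value per zone per colony, then compare zones and ages across independent cultures. Sections from the same colony will not count as separate replicates.

The study will proceed in the motile wild type at both ages.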